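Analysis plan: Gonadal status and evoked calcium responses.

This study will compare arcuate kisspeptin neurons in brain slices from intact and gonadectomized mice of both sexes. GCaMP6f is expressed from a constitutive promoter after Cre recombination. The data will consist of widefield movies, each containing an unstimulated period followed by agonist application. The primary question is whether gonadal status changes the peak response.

Illumination will be piloted in both groups with the strongest stimulus before settings are fixed. Gonadectomized tissue can be several times brighter at rest, even with apparently similar indicator protein and no additional baseline events, so settings chosen on intact tissue may clip its responses. Because the magnitude is poorly established, we will check it locally. If no common setting works, exposure and gain will remain constant while measured illumination is adjusted to match baselines, initially placing the 90th intensity percentile below about 30% of camera range. Raw peaks will be checked for saturation before amplitudes are compared.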